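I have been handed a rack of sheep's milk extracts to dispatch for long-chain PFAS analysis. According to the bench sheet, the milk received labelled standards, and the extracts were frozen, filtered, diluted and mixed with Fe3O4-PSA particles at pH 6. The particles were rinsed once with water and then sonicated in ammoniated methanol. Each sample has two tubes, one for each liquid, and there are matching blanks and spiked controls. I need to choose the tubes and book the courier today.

My habit is to send the basic eluate, and the flaw in that habit is that it presumes the analytes survived every earlier wash. With these particles, an organic wash can take them off. Had anyone used acetone to remove fat, even for 30 seconds, I would expect most of the long-chain PFAS in that acetone and would send it instead.

Here the fat was dealt with by freezing and filtering, and the only rinse was water. The ammoniated methanol was the first organic eluent applied to the loaded particles, so no earlier solvent wash could have emptied them. Methanol favours release, and so does a pH high enough to remove the surface's positive charge. The ordinary choice stands.

I will send the ammoniated methanol tubes, making sure that they are particle-free, made of polypropylene and capped without PTFE. The blanks and spiked controls will travel with them. Since I have no recovery figures for this exact eluent, I will read those controls as usual when the report arrives.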